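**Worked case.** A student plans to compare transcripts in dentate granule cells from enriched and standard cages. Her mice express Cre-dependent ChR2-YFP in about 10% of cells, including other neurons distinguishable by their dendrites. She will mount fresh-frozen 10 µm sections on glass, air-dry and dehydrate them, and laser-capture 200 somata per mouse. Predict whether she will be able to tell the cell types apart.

The prediction turns on whether a signal can pass through a procedure that was never designed to preserve it. Intuition tends to be too gloomy here, because it follows the fate of the specimen, while detection depends on one small feature. Antibodies against the lipid 9-O-acetyl-GD3, for example, unexpectedly light up protein blots, probably because similar sugars on proteins come through the gel and transfer intact.

The student's small feature is YFP bonded to a multipass channel. If she assumed that solvents would quench it, she would breed a nuclear reporter line and lose her means of separating the cell types.

In fact, she should be able to distinguish them. The evidence is qualitative, but in dentate gyrus this fusion outlines somata and dendrites after five minutes of drying, 30 seconds each in 75%, 95% and 100% ethanol, and one minute in xylene. Soluble reporters disappear under that protocol. A project needing only somata should pilot its tdTomato or EGFP with fresh embedding and sections held frozen until rapid dehydration. Hers needs dendrites, so she should keep ChR2-YFP, verify one unfixed slide, and select at 40×.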